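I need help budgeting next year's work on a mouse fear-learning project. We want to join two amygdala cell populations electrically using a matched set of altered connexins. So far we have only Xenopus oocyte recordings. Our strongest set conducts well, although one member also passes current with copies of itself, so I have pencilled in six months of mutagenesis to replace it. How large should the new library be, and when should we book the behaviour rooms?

You may not need a library. Self-coupling in oocytes can be absent in mammalian cells, although the evidence is a single variant. Budget first for paired recordings in cells lacking Cx43 and Cx45. Verify surface expression, then compare each member alone and both together with untransfected cells, using roughly ten pairs apiece. If only the combination conducts, and the confidence limits rule out meaningful leak, skip mutagenesis and book the rooms, allowing for control mice with each member on both sides. Fund the library if unwanted current remains in those cells.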